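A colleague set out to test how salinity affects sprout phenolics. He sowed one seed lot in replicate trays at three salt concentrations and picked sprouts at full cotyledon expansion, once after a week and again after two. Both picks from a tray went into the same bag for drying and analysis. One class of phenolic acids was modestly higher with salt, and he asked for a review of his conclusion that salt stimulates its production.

These samples cannot support that conclusion yet. A common visible stage does not guarantee common chemistry, and the gap between first and second picks can exceed the effect of salt.

Each bag has the concentration C = (1 − w)E + wL, where E and L are the early and late concentrations and w is the late fraction of dry mass. Suppose E is 1 and L is 4. If salt merely slows germination, moving w from 0.3 to 0.4, C climbs from 1.9 to 2.2 with neither group changing. Conversely, a real response in just one pick gets diluted.

He should rerun the experiment, bagging, weighing and assaying the picks separately. The model should contain salt, cohort and their interaction, plus a random tray effect because picks from one tray are related. He should then report salt effects within cohorts, alongside their mass fractions. Recomputing C with the control's w will show how much comes from the mixture.

Evidence for such cohort differences is still narrow, so the rerun also tests whether they matter in his seed.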